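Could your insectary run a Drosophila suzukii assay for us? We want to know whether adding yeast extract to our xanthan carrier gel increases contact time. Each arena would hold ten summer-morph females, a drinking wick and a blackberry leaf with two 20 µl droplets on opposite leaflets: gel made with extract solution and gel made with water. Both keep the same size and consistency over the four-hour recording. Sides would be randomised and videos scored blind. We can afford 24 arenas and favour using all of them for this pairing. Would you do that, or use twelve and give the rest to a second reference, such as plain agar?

The two droplets differ only in whether the gel was made with extract solution or water, which is exactly the formulation choice you face. Any response to xanthan, moisture or a raised spot on the leaf is available at both. Unequal drying or stickiness could have lengthened contact without any attraction, but size and consistency hold for the full four hours. The wick keeps thirst from driving visits, randomised sides deal with lighting and leaflet position, and blind scoring protects the judgement of what counts as contact.

Plain agar would tell you how the flies treat xanthan relative to another gel. That would matter if you were choosing a carrier, but agar differs in chemistry, texture and water release, so it would not help isolate the effect of the extract. Even if xanthan were mildly deterrent, the present pairing would still show whether extract improves contact with the gel you intend to use. Yeast odour might spread through the arena and raise activity generally, but contact is scored at each droplet, and the flies can taste the extract at only one.

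Splitting the arenas has a real cost. Ten females sharing a leaf can influence one another, so each arena supplies one independent difference in contact time. With 24 such differences, you have about 80% power to detect a mean effect of 0.6 standard deviations in a two-sided paired test at the 5% level. With twelve, the detectable effect rises to about 0.9, and the confidence interval becomes roughly half as wide again. Given how variable fly behaviour is, that loss could leave a useful increase unresolved in exchange for a comparison you do not need.

I would use all 24 arenas for extract gel against water gel, as you have designed it.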